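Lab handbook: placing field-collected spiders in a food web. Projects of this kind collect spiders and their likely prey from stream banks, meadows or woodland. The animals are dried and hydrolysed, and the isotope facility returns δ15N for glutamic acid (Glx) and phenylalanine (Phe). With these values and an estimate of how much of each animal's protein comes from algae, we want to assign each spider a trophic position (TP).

1. Set the producer baseline, β = 3.4f − 8.4(1 − f), where f is the algal protein fraction, because algae and C3 plants start differently.
2. Calculate TP = 2 + (δ15N_Glx − δ15N_Phe − β − 1.89)/7.64. Spiders appear to widen Glx−Phe by only about 1.9‰, so assuming the usual 7.6‰ puts them about 0.75 too low.
3. Keep 7.64 as the divisor, because lower steps fractionate normally.
4. Confirm that spiders sit about one level above their prey, because evidence for their constant is thin.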